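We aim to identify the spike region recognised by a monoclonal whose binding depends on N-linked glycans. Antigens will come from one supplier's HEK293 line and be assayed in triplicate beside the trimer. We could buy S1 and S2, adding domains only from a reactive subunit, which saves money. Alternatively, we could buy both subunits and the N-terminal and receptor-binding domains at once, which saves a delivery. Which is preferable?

Review: The options differ in more than cost and speed, because the first treats the failure of a container as evidence against its contents. Binding can be absent from a long construct and present in a short one cut from it. Boundaries may affect epitope exposure or glycan processing, but these remain suggestions.

Under your first option, a negative S1 means that two domains are never ordered. You could then conclude that the antibody needs assembled trimer when a standard catalogue protein would have bound it.

Take the second option. An antibody can show nothing on S1 and trimer-level signal on the N-terminal domain, and sharing a cell line doesn't prevent this. The pattern comes from few antibodies, so it justifies testing each domain without telling you which will bind.

Please also budget for confirmation, since an isolated domain can present glycans that are dispensable on the whole protein. Remove all its N-linked sites one at a time, not omitting complex-type ones, and express each titration area as a fraction of wild type. Repeat the candidates, individually and jointly, in intact soluble spike. If binding there is unchanged, the fragment result may be incidental or other sites may compensate, so claim only binding to the isolated domain.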